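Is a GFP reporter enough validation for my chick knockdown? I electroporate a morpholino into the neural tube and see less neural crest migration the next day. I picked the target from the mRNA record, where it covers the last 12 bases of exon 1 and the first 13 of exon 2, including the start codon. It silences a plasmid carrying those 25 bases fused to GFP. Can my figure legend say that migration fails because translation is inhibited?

Not yet. Your reporter lacks the gene's intron, so it cannot reveal interference with its removal. Although your target is split in the pre-mRNA, a dozen paired bases beside a splice site can leave the intron in place. There is little evidence on how common this is, so test yours.

Verify the boundaries against genomic DNA, then do RT-PCR on tissue electroporated at your working concentration. With primers in exons 1 and 2, retention gives the usual product plus the intron's length. Add a primer inside the intron if it is long. Believe that band only if it resists DNase, is absent without reverse transcriptase and rises above control-electroporated tissue. Sequence it for premature stops. Also measure the normal product against a reference transcript, since nonsense-mediated decay can hide retained RNA.

Then check paralogue splicing and repeat the phenotype with a non-overlapping oligo. If that one sits inside an internal exon, amplify from both neighbouring exons and look for a shorter band. Such oligos can cause skipping, even those covering a start codon.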